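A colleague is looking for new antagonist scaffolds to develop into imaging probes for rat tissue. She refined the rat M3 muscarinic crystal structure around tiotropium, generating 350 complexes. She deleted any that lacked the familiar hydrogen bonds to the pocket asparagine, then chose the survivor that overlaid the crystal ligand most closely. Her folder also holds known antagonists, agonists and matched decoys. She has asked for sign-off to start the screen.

I would hold off, because the overlay shows only that this pocket fits tiotropium. It could be so tailored to similar compounds that it finds fewer new scaffolds than the untouched crystal. Meanwhile, a deleted complex could have the most useful cavity once its ligand is taken out.

She should restore all 350 and shortlist about 25 on normalized docking and protein-quality scores, weighted equally. Next she should record each one's contacts as an interaction fingerprint, build a Jaccard-distance tree and cut it near 0.6. The best-scoring member of every branch goes forward, even if it stands alone, sits backward or misses the asparagine.

She should then dock her reference compounds into those pockets and the crystal, taking the best of three runs, and compare early recovery of antagonists over decoys and over agonists. Given her aim, enrichment of families unlike tiotropium in the top 1%, 5% and 10% deserves most attention. Nothing guarantees that an unusual model will win. I would approve whichever structure leads and holds up on withheld antagonists, including the crystal.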